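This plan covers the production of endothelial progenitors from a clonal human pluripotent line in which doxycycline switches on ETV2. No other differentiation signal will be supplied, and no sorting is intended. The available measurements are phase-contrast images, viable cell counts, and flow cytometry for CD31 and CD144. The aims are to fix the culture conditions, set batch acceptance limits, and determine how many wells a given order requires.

The induction medium is the most important choice, and it will be plain DMEM/F12. Advanced DMEM/F12 with GlutaMAX and ascorbate, familiar from mesoderm protocols, can be expected to convert only about a third of the population, and mTeSR about four fifths. Insulin lowers purity and is present in both, so it cannot explain the entire difference. ITS and standard B-27 are also excluded during induction.

1. Seed single cells on Matrigel in mTeSR with 10 µM Y-27632 at 100,000–300,000 cells/cm², starting with 2 million per well of a six-well plate. Dense seeding is needed because numbers fall in plain medium.
2. Confirm near confluence after 24 hours. Rinse off the mTeSR and add plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors.
3. Renew this medium on each of the following two days.
4. Image the wells at 72 hours. Uniform cobblestones indicate success, while colony-like aggregates suggest unconverted cells.
5. Harvest with Accutase, count viable cells, and measure the CD31+CD144+ fraction, expecting over 95%. If it is low, check the medium formulation and starting confluence first.
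6. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded, expecting less than one. Wells required equal target cells ÷ (yield × cells seeded per well), rounded up.
7. Compare 1, 2 and 3 million cells per well over three independent runs before fixing acceptance limits, since these conditions rest on very few lines.
8. If more cells are needed, replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 for two days. Report the resulting purity and yield separately from the 72-hour values.

Marker purity will not be reported as maturity, and function will be assessed after expansion. These conditions will not be assumed to suit mRNA delivery, added growth factors or a preceding mesoderm stage.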